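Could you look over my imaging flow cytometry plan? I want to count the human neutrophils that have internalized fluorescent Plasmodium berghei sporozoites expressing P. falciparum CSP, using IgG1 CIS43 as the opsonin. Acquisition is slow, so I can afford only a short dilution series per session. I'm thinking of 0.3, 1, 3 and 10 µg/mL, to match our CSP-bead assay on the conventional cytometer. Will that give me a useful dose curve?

Move your starting dose down to 5 ng/mL. CIS43 drives robust uptake of these parasites there when they are spun together with neutrophils, even though bead uptake largely fades below 100 ng/mL. Changing the instrument doesn't make bead doses transferable, and your series could miss the whole rising part of the curve. Reserve the beads for ranking antibodies.

For each sample, centrifuge 10,000 sporozoites with antibody for 7 minutes at 2,500 g, then shake at 37°C for 25 minutes. Add 10,000 neutrophils with no wash, centrifuge for 5 minutes at 2,500 g, and incubate for 25 minutes. Look for internalization well above that with CIS43 N297G, which coats parasites without triggering uptake.

Spend one session on beads and parasites at 0, 5, 100 and 1,000 ng/mL, matching procedure, donor, volume and target count, and checking viability at the top. Raise the range if only higher doses work. Otherwise, since 5 ng/mL could sit anywhere on the responsive curve, run fivefold steps from 125 to 0.04 ng/mL alongside 1 µg/mL.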